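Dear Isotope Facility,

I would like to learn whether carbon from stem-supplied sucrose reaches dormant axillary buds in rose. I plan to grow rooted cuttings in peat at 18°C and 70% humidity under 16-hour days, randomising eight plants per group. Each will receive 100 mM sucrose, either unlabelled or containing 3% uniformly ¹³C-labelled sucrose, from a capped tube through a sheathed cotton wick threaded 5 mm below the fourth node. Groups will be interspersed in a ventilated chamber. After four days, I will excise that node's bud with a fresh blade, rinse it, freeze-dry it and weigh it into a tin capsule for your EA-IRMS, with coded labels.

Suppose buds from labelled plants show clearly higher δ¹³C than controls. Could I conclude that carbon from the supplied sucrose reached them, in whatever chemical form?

Once the sucrose leaves the wick, I expect some to travel in the xylem or phloem, some to be cleaved and stored as starch, and some to be respired. Much of it may bypass a dormant bud, which is a weak sink. However, 3% uniformly labelled sucrose puts the feed at roughly 4 atom percent ¹³C against a natural 1.1, so even a 1% contribution to bud carbon would raise δ¹³C by roughly 25 to 30 per mil. Dilution could only weaken the signal, and chemical conversion does not matter when the claim covers any form.

Respired label could escape as carbon dioxide and be fixed again. Ventilation should dilute it greatly, and interspersed controls would share what remains, so chamber air is an unlikely explanation for a clear difference. Carbon dioxide refixed within the same stem or bud is still carbon from the supplied sucrose. It would complicate a claim about intact sucrose transport, but you are not making one.

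I also wonder whether feed could reach the capsule without entering the bud, since the wick is only 5 mm away. The capped tube and sheath limit dripping and surface creep, the fresh blade prevents transfer between plants, and rinsing removes highly soluble surface sugar. Adjoining stem could carry label, but a rose bud is distinct enough to excise without cutting into the wick track. Rinsing and freeze-drying might remove a little soluble or volatile label, which would again reduce the difference.

Wounding, osmotic effects and the sugar's own natural isotope signature could each shift δ¹³C slightly. The controls receive the same wick and sucrose concentration, so those effects should largely cancel, leaving the added label as the explanation.

Yes, I would go ahead as planned and read clearly higher δ¹³C as showing that carbon from the supplied sucrose reached the buds, in whatever form and by whatever route. I am confident that the risk of a misleading positive is low with this handling and these controls.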